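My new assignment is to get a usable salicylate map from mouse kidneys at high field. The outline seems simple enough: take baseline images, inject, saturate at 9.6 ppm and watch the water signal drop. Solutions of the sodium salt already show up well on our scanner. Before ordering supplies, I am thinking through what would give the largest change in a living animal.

I am tempted to treat direct salicylate injection as the ceiling, but that assumes precursors distribute identically. Aspirin starts out silent, becomes salicylate within minutes, and as the DL-lysine salt should give around threefold stronger kidney contrast that builds faster. The evidence is slim, so I will order both. Once the dose proves tolerable, each mouse gets 100 µL of one fresh 300 mM solution intravenously. I will follow 1 − saturated/unsaturated signal, less baseline, for an hour and choose by the peaks at 30–40 minutes.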